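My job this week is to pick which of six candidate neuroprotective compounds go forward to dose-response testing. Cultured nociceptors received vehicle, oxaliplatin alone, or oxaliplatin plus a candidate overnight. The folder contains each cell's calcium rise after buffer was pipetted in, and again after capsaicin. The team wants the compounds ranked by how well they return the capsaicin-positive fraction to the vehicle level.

My ranking depends on who counts as positive. Oxaliplatin can make neurons respond to pipetting itself, inflating buffer-derived thresholds and hiding capsaicin responders. A useless compound could then look protective.

Before ranking anything, I'll fix one boundary, C, above pooled buffer noise from vehicle wells and below unmistakable responses. Each well's capsaicin threshold will be its buffer mean plus three SD, or C if that is lower. Beside each rank, I'll list the fraction whose buffer rise exceeds C. A candidate that leaves this fraction high hasn't restored normal behavior.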